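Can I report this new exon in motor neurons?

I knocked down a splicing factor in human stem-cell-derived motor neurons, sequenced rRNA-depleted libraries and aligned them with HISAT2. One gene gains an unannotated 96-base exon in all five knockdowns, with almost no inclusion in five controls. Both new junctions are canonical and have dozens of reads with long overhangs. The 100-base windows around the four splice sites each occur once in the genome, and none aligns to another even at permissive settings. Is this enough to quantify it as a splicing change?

The usual approach is to trust canonical motifs, long overhangs and recurrence, and its flaw is that junctions invented by the aligner can pass all three. HISAT2 and STAR sometimes split an unspliced read between nearby similar repeats because that scores better than accepting mismatches. Intron-rich, rRNA-depleted libraries are especially prone to this, so unannotated junctions normally need checking for flank similarity and genomic copy number.

That error requires the two ends of the supposed intron to resemble each other, however. Your windows are single-copy and do not align with one another, so it does not explain either junction. The usual evidence can be taken at face value.

Calculate inclusion for each sample as I/(I + S), where I is the mean count of the two inclusion junctions and S is the skipping count. Test knockdown against control with a replicate-aware tool such as LeafCutter, and report the effect size. Then confirm the exon by RT-PCR from the neighboring exons and sequence the product, as you would for any new exon.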